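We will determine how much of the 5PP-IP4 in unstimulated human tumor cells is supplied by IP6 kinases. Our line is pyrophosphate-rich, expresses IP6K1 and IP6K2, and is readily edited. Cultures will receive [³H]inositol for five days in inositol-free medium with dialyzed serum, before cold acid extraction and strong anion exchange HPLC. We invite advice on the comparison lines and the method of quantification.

Review. Dilution of the tracer by serum inositol is the obvious objection, and dialysis answers it. My concern is that one physical property must identify a molecule among many close relatives. Relatives that match in that property get recorded under the expected name. Antibody Fab preparations illustrate this: mispaired heavy chains have the size of the correct fragment, so gels count them as product.

Here retention time replaces size, and an unidentified inositol phosphate is probably the impostor. Limited evidence, from a single line, shows that the peak shrinks greatly on complete IP6K loss but stays above baseline. The authors could therefore overstate 5PP-IP4 and infer a second source for it.

I recommend deleting both kinases, since single knockouts retain IP7, and verifying that IP6K3, IP7 and IP8 are undetectable. The earlier minor peak, I(2,3,4,5,6)P5 or its enantiomer, must be integrated separately, as its rise in the knockout would obscure the loss. Recombinant IP6K1 can supply both standards: 5PP-IP4 from labeled I(1,3,4,5,6)P5 with ATP regeneration, and the minor IP5 from labeled IP6 with ADP.

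In three or more experiments, the authors should calculate the lipid-normalized ratio of knockout to wild type, R. They should present 1 − R as the peak's IP6K-dependent share, assuming a constant contaminant, and leave the remnant unassigned.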